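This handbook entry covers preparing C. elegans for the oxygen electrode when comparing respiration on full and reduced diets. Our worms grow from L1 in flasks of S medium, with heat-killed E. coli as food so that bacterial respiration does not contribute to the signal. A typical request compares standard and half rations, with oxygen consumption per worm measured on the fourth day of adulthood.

1. **Grow both groups on the ration known to produce adults.** Do not halve it at seeding. Heated food can be so marginal that this causes dauer arrest, although live food tolerates dilution of around thirtyfold. Dauers consume little oxygen and would mimic a large dietary effect.
2. **Wash the young adults, then assign their diets.** Adults can no longer enter dauer.
3. **Keep heating time, temperature, storage and crowding constant.** Any of these may move the larval requirement.
4. **Calibrate before restricting larvae.** The twofold margin is only a rough warning from sparse evidence. Follow maturation daily for a week at 200, 100, 75, 50 and 25 percent, with matching live-food flasks to reveal what heating changes.
5. **Check slender, dark, non-pumping animals in 1 percent SDS.** Survival identifies dauers.
6. **Book the electrode only for diets on which nearly all worms mature.** Picking out rare adults gives an unrepresentative sample.
7. **Inspect the stage before loading, and recalibrate each new batch.** An earlier success does not guarantee the next preparation.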